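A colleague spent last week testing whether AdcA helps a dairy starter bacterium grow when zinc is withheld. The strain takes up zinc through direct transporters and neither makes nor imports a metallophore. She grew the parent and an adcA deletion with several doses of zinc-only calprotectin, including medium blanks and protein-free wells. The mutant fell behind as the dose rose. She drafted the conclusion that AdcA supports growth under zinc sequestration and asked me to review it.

Her design supports that conclusion. I first considered whether the variant could have created the dependence she saw. That is a concern in bacteria that pair a direct importer with a broad-spectrum metallophore. Zinc-only calprotectin leaves manganese and ferrous iron free, and these metals appear to hinder zinc uptake through the metallophore. The cells then lean on AdcA, and a mutant can show a defect that is absent with wild-type protein.

Her strain has no metallophore route for those metals to hinder, so the ordinary analysis can go ahead. She should subtract the blanks and calculate R for each strain by dividing optical density with protein by optical density without it. This accounts for any difference in untreated growth. She should then report 1 − R(mutant)/R(parent) at each dose, with the spread among independent cultures.

The figure legend should name the variant and give the metals added to the medium, as usual. I approved the sentence as written, since her claim about zinc sequestration needs no additional protein series.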